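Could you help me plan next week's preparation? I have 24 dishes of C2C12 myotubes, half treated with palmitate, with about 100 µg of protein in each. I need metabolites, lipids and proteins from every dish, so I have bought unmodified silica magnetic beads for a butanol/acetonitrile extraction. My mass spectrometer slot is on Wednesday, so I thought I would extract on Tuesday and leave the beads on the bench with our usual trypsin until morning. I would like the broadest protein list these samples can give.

Keep your extraction, but order heat-stable rapid trypsin and its buffer, and digest at 60 °C. Your solvent will aggregate the protein onto the silica, and from that material a short, hot digest should give you about 25–30% more proteins than a night on the bench. Do not simply heat your usual trypsin, which may not survive.

Here is your Tuesday.

1. Give each cell pellet 420 µL of cold 3:1 n-butanol:acetonitrile and 80 µL of aqueous suspension containing 1 mg of beads. If you have 400 nm beads, use them, since they tend to give more metabolite features.
2. Sonicate cold for five minutes and leave on ice for five more. Put the tubes on the magnet and save the liquid for metabolites and lipids.
3. Take up the beads in 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide.
4. Add 10 µg of rapid trypsin and shake at 60 °C and 1,000 rpm for 40 minutes. If 240 µg of enzyme strains your budget, use 4 µg per dish for 60 minutes throughout, at little cost in depth.
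5. Draw off the peptides on the magnet, add 50 µL of 2.5% trifluoroacetic acid, and desalt.

This advice has a narrow evidence base, so try it on spare myotubes first. Prepare four aliquots your way and four this way, all with equal protein. Choose by protein and peptide counts, sequence coverage and agreement between replicates.

Your bench digest may well show fewer missed cleavages, but do not pick it for that reason. The figure is calculated from peptides that came off the beads and tells you nothing about protein that stayed behind. The digest with the tidiest peptides can give you the shortest protein list.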